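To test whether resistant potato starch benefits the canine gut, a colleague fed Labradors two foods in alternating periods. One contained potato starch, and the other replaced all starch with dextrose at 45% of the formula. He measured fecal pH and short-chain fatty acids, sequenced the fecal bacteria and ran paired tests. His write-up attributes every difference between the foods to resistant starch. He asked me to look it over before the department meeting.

The write-up omits what the stools looked like, and its conclusion depends on that. So heavy a sugar load can cause diarrhea, most likely osmotic. The accompanying high pH, scarce fatty acids and disturbed bacteria would flatter the potato food even if its starch did nothing.

I asked him to summarize stool scores, fecal dry matter, food intake and weight change for both foods. Experience elsewhere is inconsistent, and normal control stools would largely answer my objection.

If the control caused diarrhea, he should report it as the probable explanation and state that the resistant starch effect cannot be determined. He has no second tolerated food to compare, and expressing acids per gram of dry feces will not fix that. Without stool records, he must acknowledge that diarrhea remains likely.

A repeat should use a piloted, digestible starch control and several resistant starch levels. These should be widely spaced, because among tolerated foods a rise from about 0.5% to 2% may leave total acids and microbiota almost unchanged.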